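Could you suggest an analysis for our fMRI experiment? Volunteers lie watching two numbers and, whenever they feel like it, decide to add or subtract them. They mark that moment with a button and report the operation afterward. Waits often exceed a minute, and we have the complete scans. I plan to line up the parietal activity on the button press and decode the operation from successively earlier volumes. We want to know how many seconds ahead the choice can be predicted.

Make your main analysis independent of the press. Cut past-only windows at regular times throughout every wait, label each add, subtract or nothing within several horizons, and test on held-out runs at natural class frequencies, scoring choice and timing separately.

Aligning discards occasions when the same pattern led nowhere. Because slow signals persist, accuracy can then climb for seconds without forecasting anything, with an onset reflecting their relaxation time. Compare any aligned curve with simulations that match your dynamics and release events from choice-associated states through an independent random gate. Shuffling labels cannot provide that null.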